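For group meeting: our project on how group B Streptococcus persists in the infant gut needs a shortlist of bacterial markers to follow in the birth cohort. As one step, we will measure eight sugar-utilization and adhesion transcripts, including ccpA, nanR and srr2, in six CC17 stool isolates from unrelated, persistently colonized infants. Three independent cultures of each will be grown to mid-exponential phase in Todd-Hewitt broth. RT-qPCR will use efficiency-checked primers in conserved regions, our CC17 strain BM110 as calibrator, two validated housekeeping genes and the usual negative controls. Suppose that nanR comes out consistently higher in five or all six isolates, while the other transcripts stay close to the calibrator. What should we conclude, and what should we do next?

Six unrelated isolates agreeing looks persuasive, but every one of those ratios has the same denominator. BM110 sets our scale, and it is also a strain with its own mutations and history of laboratory passage. If it happens to express little nanR, almost any CC17 isolate will look high. One peculiarity in BM110 is a simpler explanation than a shared adaptation in five or six infants, although we cannot yet tell which is true.

Could the assay produce the difference? Conserved primer sites and checked efficiencies make amplification bias unlikely, and a housekeeping shift should move the other seven transcripts too. Todd-Hewitt broth supplies glucose, which represses alternative sugar pathways as well as feeding growth, so unequal depletion could matter. Still, replicated mid-exponential harvests and otherwise steady sugar transcripts argue against a general metabolic difference. We can be fairly confident that the nanR difference is real under these conditions.

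Its meaning is less clear. Because nanR encodes a regulator, more transcript need not mean more sialic acid use. More importantly, all our stool isolates persisted, and BM110 does not represent strains that infants cleared. We therefore have no comparison that bears on persistence, and we risk spending cohort samples on the ordinary CC17 expression level. Adding more persistent isolates would leave that problem untouched.

We should conclude only that nanR expression is higher than in BM110, and hold it off the shortlist for now. Next we will repeat the assay with about six CC17 stool isolates from infants who cleared carriage, grown alongside our original six and BM110. If the cleared isolates are equally high, BM110 is the outlier and we drop nanR. If they sit low with BM110, nanR earns a place in the cohort.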